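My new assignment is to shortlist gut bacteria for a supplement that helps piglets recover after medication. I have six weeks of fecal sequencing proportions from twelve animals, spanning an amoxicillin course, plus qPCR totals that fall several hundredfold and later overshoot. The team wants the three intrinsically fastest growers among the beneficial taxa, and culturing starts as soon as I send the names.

Ranking intercepts from a log-ratio Lotka-Volterra fit could send us after the wrong organisms. Although load multiplies only interactions, large swings damage growth estimates most. Interactions survive fairly well, and drug effects survive best.

First I will calculate N = total/overall mean. If its variance approaches or exceeds 1, I will set that ranking aside. Instead, I will multiply smoothed proportions by N, ridge-regress Δlog(abundance)/Δt on preceding abundances and treatment, and rank those intercepts. This warning rests on limited mouse evidence, so I will compare both rankings and test the candidates in culture.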